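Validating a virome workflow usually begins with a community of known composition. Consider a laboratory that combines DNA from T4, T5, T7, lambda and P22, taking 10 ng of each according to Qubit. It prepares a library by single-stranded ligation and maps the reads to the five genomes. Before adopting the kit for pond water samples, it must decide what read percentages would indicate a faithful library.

The tempting answer, 20% each, assumes that the masses are right. However, T4's cytosines are hydroxymethylated and glucosylated, and Qubit appears to report only about a third of such DNA. Single-stranded ligation recovers the hidden surplus fairly well, giving a minority T4 component roughly two to three and a half times its nominal share. Severe loss is characteristic of multiple displacement amplification instead.

To set expectations, measure each stock by absorbance and by dye, after removing RNA and free nucleotides. Divide each absorbance-to-dye concentration ratio by the typical ratio of the unmodified stocks to obtain a factor k. Lacking measurements, use 3 for T4 and 1 for the rest. With m as the Qubit mass, calculate:

Expected share = k × m / Σ(k × m).

Here T4 should receive 30/70, or about 43%, and each other phage about 14%. Reads near these values point to quantification error and give no reason to reject the kit.

The prediction may run high, since some library penalty may remain. Dye interference is also an inference from limited evidence, so measure k locally and pool future mixtures by absorbance.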